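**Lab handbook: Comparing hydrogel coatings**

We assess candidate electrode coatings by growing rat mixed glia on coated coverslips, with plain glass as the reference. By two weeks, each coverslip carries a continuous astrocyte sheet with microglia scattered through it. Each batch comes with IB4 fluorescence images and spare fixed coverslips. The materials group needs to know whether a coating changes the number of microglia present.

1. Stain the spares together for Iba1, IB4, and nuclei, using calcium-containing buffer for the lectin. IB4 alone can lose ramified microglia against astrocytes, so a coating that leaves cells ramified could falsely appear to carry fewer.
2. Capture at least ten random fields per culture at fixed settings, with the lectin channel hidden. Bright cells would otherwise steer your choice.
3. Calculate total density as nuclei in Iba1-positive bodies divided by area. This step matters most, because Iba1 shows both ramified and round cells. Lowering the IB4 threshold is no substitute, since it admits background.
4. Divide the number of round, IB4-bright, Iba1-positive cells by the Iba1 total. Reporting this fraction separately distinguishes a shape change from a population change.
5. On plain glass, mark lectin-positive cells before viewing Iba1, then record the share detected for each shape. The undercount is known only qualitatively, from mixed rat cortical cultures, so its size here needs checking. Require agreement on the coatings too before adopting IB4 alone.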